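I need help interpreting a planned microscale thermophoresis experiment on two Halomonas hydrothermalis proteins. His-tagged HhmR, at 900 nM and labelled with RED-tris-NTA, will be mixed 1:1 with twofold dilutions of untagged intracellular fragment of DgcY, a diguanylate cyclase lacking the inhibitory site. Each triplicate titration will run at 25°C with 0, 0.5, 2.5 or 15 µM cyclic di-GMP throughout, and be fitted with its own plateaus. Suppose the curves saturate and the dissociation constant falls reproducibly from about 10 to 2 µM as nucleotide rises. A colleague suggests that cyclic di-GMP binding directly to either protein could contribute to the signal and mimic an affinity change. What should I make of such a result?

The important detail is that cyclic di-GMP is held constant within each titration and each curve gets its own plateaus. The dissociation constant comes from where the transition lies along the DgcY concentration axis. If nucleotide binding changes the thermophoresis of labelled HhmR, it will move the unbound plateau, the bound plateau or both, and your fit absorbs those changes without moving the midpoint. Because the curves saturate, the plateaus are well constrained.

Binding to DgcY gives no signal of its own, since that protein is unlabelled and has no His tag to pick up the dye. To distort the curves, the rising DgcY concentration would have to soak up enough nucleotide to strip it from HhmR. The fragment lacks the inhibitory site, the usual tight binding site for cyclic di-GMP on these enzymes, so that is unlikely, especially with 15 µM nucleotide and a transition near 2 µM protein. And if nucleotide binding to either partner changes how readily the two associate, that is the very effect you are trying to measure.

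Your colleague's suggestion therefore does not explain the shift. I would conclude that cyclic di-GMP strengthens the interaction between HhmR and the DgcY intracellular fragment about fivefold, from roughly 10 to 2 µM, corresponding to about 1 kcal/mol at 25°C. The reproducible progression with nucleotide concentration supports that reading.

After mixing, HhmR is at 450 nM, comfortably below even the tighter dissociation constant, and the standard quadratic binding equation will account for the modest depletion of DgcY. Report an apparent dissociation constant with its confidence interval at each nucleotide concentration, and show the normalised curves together so that the leftward shift is visible.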